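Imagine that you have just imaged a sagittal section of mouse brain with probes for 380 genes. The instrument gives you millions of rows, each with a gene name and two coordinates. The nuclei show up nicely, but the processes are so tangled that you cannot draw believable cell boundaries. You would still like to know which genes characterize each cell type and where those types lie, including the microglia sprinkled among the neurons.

You can sum transcripts into squares and unmix them by independent component analysis. Your instinct will be to make each square cell-sized, about 10 µm. Such squares hold only scraps of cells, which is probably why components start describing single genes. Wider squares let a cell type's markers rise and fall together, and because the analysis separates mixtures, even microglia can emerge at 40 µm.

So expect about 40, but check it. Grid at 10, 20, 30, 40, 60 and 90 µm, dropping squares with fewer than five transcripts. Apply sctransform, keep every gene, and ask FastICA for about 100 components. Turn each so that its most extreme weight is positive, and keep those with kurtosis above 3.

Now comes the step that matters most. Count each component's contributors, the genes with loadings at least three standard deviations from its mean. Plot against width the fractions with one contributor and with three or fewer. Both climb sharply when squares get too small. Stay comfortably above that width while preserving the anatomy you need, and confirm that your microglial component carries several markers.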